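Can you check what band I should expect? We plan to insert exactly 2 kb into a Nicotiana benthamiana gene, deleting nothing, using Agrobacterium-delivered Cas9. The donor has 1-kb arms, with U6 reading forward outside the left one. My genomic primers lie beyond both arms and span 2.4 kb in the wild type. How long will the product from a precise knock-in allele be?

Your donor uses just one of the possible placements for a helper element, and an effect missing in one placement can appear in another. U6 can do nothing on the left while raising knock-in about fourfold from the right, reading backward. That matters when you are judging the promoter or estimating how many plants to grow.

You are asking about the structure of a precise allele, however. A promoter outside the arms is not incorporated by precise homologous repair, so its placement can change how often that allele arises but cannot change its length. Simply add the insert to the wild-type span, and expect 4.4 kb. Set the extension time for that length and run your PCR as planned. A heterozygote should also give the 2.4-kb band.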